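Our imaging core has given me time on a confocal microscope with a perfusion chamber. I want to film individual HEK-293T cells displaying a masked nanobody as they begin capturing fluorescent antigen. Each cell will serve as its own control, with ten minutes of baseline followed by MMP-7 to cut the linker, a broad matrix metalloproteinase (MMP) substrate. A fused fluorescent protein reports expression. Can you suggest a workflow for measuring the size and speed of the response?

Most people would use ordinary HEK-293T, perhaps with an inhibitor for insurance, and call the first frames the off state. The flaw is that these cells express MMP-2, -11, -15, -16 and -17, so unmasking can be nearly finished before filming starts. Marimastat leaves some activity behind, and subtracting the baseline cannot recover the lost response. Removing all five genes can give you a real off state.

1. Image a second construct whose linker has the same length but is cut by 3C, a protease absent from the cells. Early antigen capture by both constructs implicates the mask. Capture by only the MMP construct implicates the host.

2. If host cleavage is more than you can accept, get a quintuple knockout. Making one takes several weeks at least: electroporate Cas9 with three guides against each gene, sort single cells, and sequence every target in each clone. For any other cell type, survey all MMPs by RT-qPCR before picking targets.

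3. Make sure the clone displays unmasked nanobody at parental levels, and use only knockout cells in the chamber.

4. Transfect at around 70% confluence, feed with Opti-MEM at 24 hours, and take the cells for imaging at 48.

5. If your booking comes first, titrate marimastat from transfection to the lowest nontoxic dose at which background stops falling. Flush it out just before a short enzyme pulse. Treat these movies as partially masked, and assume no improvement from GM6001.

6. Normalize antigen signal to expression. Starting leak, (undigested − mock)/(unmasked − mock), should equal the 3C value, and the final signal should approach the unmasked control.

7. Blot a parallel dish carrying a tagged mask. Tag loss and a downward shift before digestion expose early cleavage.

Experience varies among labs, the supporting evidence is slight, and the responsible MMP is unidentified. Confirm the benefit with your nanobody before fitting rates.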